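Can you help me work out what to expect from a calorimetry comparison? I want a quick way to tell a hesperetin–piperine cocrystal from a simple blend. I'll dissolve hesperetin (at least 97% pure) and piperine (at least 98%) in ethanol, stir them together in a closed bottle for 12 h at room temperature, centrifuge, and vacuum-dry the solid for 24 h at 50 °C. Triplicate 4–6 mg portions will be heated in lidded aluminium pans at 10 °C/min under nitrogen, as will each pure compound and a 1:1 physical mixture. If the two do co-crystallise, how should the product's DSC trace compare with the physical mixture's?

Because the solid comes from ethanol, it could retain ethanol or water, and solvent loss also gives an endotherm. To mislead you, though, the solvent would have to survive 24 hours under vacuum at 50 °C and then leave in a way that mimics melting. That drying should remove surface and loosely held solvent. A tightly bound solvate could persist, but it would usually reveal itself through an additional, broader endotherm before the melt. Nor would a solvate of just one ingredient readily explain the disappearance of both parent melting peaks. It is therefore unlikely to confuse this comparison.

Expect the cocrystal to give a flat baseline followed by one sharp, reproducible melting endotherm at its own temperature. This will most likely lie between those of piperine, at roughly 130 °C, and hesperetin, at roughly 230 °C, although a cocrystal need not melt between its components. Both parent peaks should be absent.

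The physical mixture should begin melting near or somewhat below piperine's melting point, as a eutectic liquid forms. Remaining hesperetin will dissolve into that liquid, so its peak may be broad, lowered or missing. The blend may also cocrystallise in the pan, giving a small exotherm followed by a melt near the product's.

Your quickest discriminator is thus the early endotherm, which the blend should show and a clean cocrystal should lack.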